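# Bone collagen can show only about 6% exchangeable hydrogen with online equilibration

When correcting bone collagen δ²H for exchangeable hydrogen, it is natural to expect the commonly published 17–25%. With two-water equilibration in an online, evacuated autosampler at 60°C for two hours, gelatinised archaeological collagen instead shows about 6%, with a range of roughly 5–10%. At 6%, waters 1000‰ apart separate paired aliquots by only about 60‰.

This low fraction occurs in mammal, bird and fish bone from a hyperarid region. Results differ between labs, so check it on your own system. Don't assume it carries over to modern or non-gelatinised collagen, other burial environments or other materials. With offline, hotter or longer equilibration, the higher figures may still apply.

The reason for the gap isn't established. Re-adsorbed moisture may inflate the older, mostly offline estimates, although short, mild equilibration might instead leave some sites unexchanged.

Either way, a borrowed fraction can bias results. For collagen near 0‰ equilibrated with −250‰ water, assuming 20% when only 6% exchanged makes the corrected value roughly 40‰ too high, ignoring fractionation. Before pooling published data, check how the samples were equilibrated and whether the fraction was measured or assumed.

The following procedure works for measuring each sample's fraction:

1. Weigh two 0.3–0.4 mg aliquots per sample, and choose waters about 1000‰ apart, such as −250‰ and +830‰. Include open keratin and caffeine standards and sealed reference waters.
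2. Flush the loaded carousel at 200 mL/min for at least 20 minutes, evacuate, and equilibrate each batch with one water at 60°C for two hours. Remove residual vapour and analyse without air exposure.
3. Calculate the fraction as f = (δheavy aliquot − δlight aliquot) / [α(δheavy water − δlight water)], where α is your stated fractionation factor between exchangeable hydrogen and water.
4. Calculate δnon-exchangeable = (δtotal − f × δexchangeable) / (1 − f), where δexchangeable = α(δwater + 1000) − 1000.

To check your system, run two or three of your own collagens in replicate with these settings, then repeat with longer or hotter equilibration and the same final drying. Keep the short protocol if f and corrected δ²H agree within error, but if f rises, first try extending equilibration for samples and standards until it levels off.

Don't reject a run merely because it gives 6% rather than 20%. Correct each sample with the fraction you measure.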